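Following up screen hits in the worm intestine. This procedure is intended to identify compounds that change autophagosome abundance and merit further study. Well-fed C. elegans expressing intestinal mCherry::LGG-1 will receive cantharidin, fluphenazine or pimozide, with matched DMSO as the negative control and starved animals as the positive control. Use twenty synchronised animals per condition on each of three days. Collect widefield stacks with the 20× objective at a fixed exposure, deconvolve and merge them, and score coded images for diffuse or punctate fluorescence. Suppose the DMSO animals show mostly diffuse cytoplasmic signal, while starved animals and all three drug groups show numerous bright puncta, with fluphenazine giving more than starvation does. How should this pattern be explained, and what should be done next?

Let's begin with what makes a spot. LGG-1 is diffuse until it is lipidated onto autophagic membranes, so diffuse DMSO animals and punctate starved animals tell us that the reporter responds as it should.

Could a drug instead aggregate the mCherry? We would need enough aggregation to produce numerous bright spots from a largely monomeric tag that stays diffuse in the same strain under DMSO. We would also need it from three structurally different compounds, or from some of them by coincidence. Nothing here points to that, and membrane recruitment is much likelier. Gut granule autofluorescence is also a weak explanation, since it is strongest at shorter wavelengths and the control animals have those granules too.

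Next we ask what more puncta means. Structures accumulate when they form faster or clear more slowly, and mCherry remains fluorescent in autolysosomes, so our count can include those. Fluphenazine and pimozide are lipophilic weak bases that can collect in lysosomes, making slower clearance a real possibility. Cantharidin, a phosphatase inhibitor, could affect either end of the pathway. This would matter greatly if we claimed induction, but we are selecting compounds that change abundance, and either mechanism qualifies.

So we read the pattern as all three drugs increasing LGG-1-positive autophagic structures in the intestine, and all three merit further study. Fluphenazine causes more accumulation than starvation, which does not establish greater flux. We next run a dose response and measure flux, using tandem mCherry::GFP::LGG-1 to separate autophagosomes from acidified autolysosomes, with and without a lysosomal block, alongside turnover of the cargo receptor SQST-1. An inducer should add puncta on top of the block and promote cargo clearance, whereas a clearance inhibitor should add little and let cargo build up. Including lipidation-defective LGG-1(G116A) would confirm membrane dependence along the way.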